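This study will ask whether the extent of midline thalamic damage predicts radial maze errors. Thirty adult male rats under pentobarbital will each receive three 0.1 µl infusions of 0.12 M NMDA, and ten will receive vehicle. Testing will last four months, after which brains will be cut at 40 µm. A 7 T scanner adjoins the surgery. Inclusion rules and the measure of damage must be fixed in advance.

Inclusion will rest on T2-weighted imaging one hour after surgery, since histology would expose failures only after four months of testing. Bright volume will equal summed outlined areas times slice spacing. As provisional landmarks, about 6 mm³ or more will indicate success, and less than 2.5 mm³ probable failure. This volume will not enter the regression, because it exceeds final size roughly fivefold and by an inconsistent factor.

The predictor will be NeuN-free area, summed over every fourth section and multiplied by 0.16 mm, with denser sampling if the coefficient of error exceeds 7%. Low-power cresyl violet tracing yields about half as much, and gives smaller estimates at long survival times.

Because laboratories report differing results, the first few NMDA and vehicle rats will be imaged at both one and 24 hours. Their adjacent NeuN and cresyl violet sections will be traced blind, with discrepancies examined for neuronal loss at high power. The cutoff will then be tested in further rats.

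Maze errors will be regressed on NeuN volume.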